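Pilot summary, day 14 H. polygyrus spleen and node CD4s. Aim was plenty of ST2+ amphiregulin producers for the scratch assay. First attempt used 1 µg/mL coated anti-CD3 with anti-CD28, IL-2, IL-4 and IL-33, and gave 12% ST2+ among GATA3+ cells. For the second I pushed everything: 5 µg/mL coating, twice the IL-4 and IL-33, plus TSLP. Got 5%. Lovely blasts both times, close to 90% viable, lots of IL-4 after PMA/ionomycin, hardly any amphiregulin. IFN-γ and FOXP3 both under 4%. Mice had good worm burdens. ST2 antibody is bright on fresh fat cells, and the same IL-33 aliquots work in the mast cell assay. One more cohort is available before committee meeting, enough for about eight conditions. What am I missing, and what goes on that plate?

My best bet is the anti-CD3/CD28, so leave it out. These cells were primed in the mouse and now need IL-33 with IL-2. TCR stimulation expands them but keeps ST2 and amphiregulin low even with IL-33 present, which fits your drop with heavier coating. Less likely, your starting population has too few competent cells, or the amphiregulin assay is missing them.

Culture total spleen and mesenteric node CD4s at 0.5 million/mL for five days. Unless specified, use uncoated wells without anti-CD28 or IL-4, with human IL-2 at 100 U/mL and other cytokines at 25 ng/mL.

1. Repeat your first protocol unchanged.
2. IL-2 alone.
3. IL-2 and IL-33, your safest choice.
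4. IL-2, IL-33, IL-25 and TSLP, my pick for yield. The last two only help together.
5. Condition 3 plus 10 ng/mL IL-7, which may help survival.
6. Condition 3 on 1 µg/mL anti-CD3 with anti-CD28.
7. Condition 6 for 48 hours, then wash into condition 3, though ST2 may not recover.
8. Run condition 3 on sorted ST2+ cells, checking FOXP3 for Treg outgrowth.

If 3 beats 6, omitting TCR stimulation is the fix. Sort first only if 8 alone works, since ST2-negative Th2 cells can also become positive.

Choose by absolute numbers of GATA3+ST2+ FOXP3-negative cells and measure supernatant amphiregulin by ELISA, since PMA promotes its shedding and can weaken staining. Freeze spare starting cells for a second attempt. In the scratch assay, include cytokine-only medium and amphiregulin neutralisation so you can attribute any closure.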